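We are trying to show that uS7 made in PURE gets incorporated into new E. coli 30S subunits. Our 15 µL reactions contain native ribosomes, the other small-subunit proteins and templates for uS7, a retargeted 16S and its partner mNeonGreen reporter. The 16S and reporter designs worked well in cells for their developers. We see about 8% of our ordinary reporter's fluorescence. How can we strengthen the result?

Most people would reach for a brighter reporter pair, but your whole 8% could come from native ribosomes. Their leak on published orthogonal Shine–Dalgarno (SD) sites runs from undetectable to roughly 10%. It is inconsistent across labs, so establish yours first.

With native ribosomes alone, divide your reporter's output by the ordinary reporter's. Include a blank without 16S. Then measure discrimination on your reporter: output with engineered subunits alone over output with native ones.

If you find leak, consider replacing the reporter's site with the complement of the standard strong SD, and complementing the anti-SD too. Maintain antiparallel pairing and start-codon spacing, and add purified bS1. Leak can sink to background, about 2%, with better discrimination, but confirm both. It is fine that these subunits read other messages, provided native ones ignore mNeonGreen.

Then use 0.03 µM native 30S and make uS7 from a normal SD for two hours before starting 16S transcription. Read for four hours at 37 °C. Check that omitting the 16S template gives background, and compare with and without the uS7 template.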